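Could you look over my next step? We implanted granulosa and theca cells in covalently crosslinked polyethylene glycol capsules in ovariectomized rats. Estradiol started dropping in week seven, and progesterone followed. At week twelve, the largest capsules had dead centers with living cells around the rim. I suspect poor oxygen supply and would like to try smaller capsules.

Go ahead. Compare two diameters at equal cell dose, measure both hormones weekly, and stain explants for hypoxia and viability.

In calcium alginate, estradiol alone can fade from day 40-60 despite healthy cells and suppressed gonadotropins. There I would suspect gel calcification before luteinization, since limited evidence suggests strontium prevents both deposits and decline. Labs disagree, so anyone using that gel should check estradiol weekly through day 90.

Your capsules contain no calcium alginate, however. Dead centers with both hormones falling make oxygen supply the sensible first suspect.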